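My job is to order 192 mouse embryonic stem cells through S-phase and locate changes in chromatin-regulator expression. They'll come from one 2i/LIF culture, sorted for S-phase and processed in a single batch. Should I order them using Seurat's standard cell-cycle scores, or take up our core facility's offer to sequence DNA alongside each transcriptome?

Batch effects would be most people's first concern, but everything is being processed together.

What bothers me is using a yardstick calibrated elsewhere, with one verdict reserved for anything it doesn't register. A poor fit then yields confident labels with no warning of failure.

For Seurat, elsewhere means human tumors, and that verdict is G1. I might have guessed that a quarter of cells would score negative twice by chance. In S-phase cells like mine it's a majority, probably owing to species or cell type. The handful called S are early, and those called G2/M are late S, so I'd place expression changes in phases I never collected.

I'll accept the offer, because progression markers from other systems are unreliable substitutes. I need G1 controls and roughly four million DNA reads per cell. Keeping cells that are 10–90% replicated, I'll fit log expression against that percentage with a generalized additive model. My markers will be genes passing a 0.05 false discovery rate with TPM of at least 1 in at least 20% of cells.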